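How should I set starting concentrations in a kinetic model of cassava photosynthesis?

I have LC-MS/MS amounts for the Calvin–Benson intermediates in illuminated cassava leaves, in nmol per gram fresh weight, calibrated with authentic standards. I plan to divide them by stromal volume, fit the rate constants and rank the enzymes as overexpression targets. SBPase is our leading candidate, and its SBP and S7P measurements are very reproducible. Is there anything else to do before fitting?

First establish how much of that SBP belongs in the model. In cassava, roughly half can remain unlabelled in ¹³CO₂, indicating either an inactive pool or another compound with the same analytical signature. Standards reveal neither. If you assign it all to the stroma, the fit will need a sluggish SBPase to explain so much substrate, which could push your favourite target up the ranking.

Give matching leaves humidified air with ambient-level ¹³CO₂ at growth light and temperature. Freeze-clamp them, unshaded, between ten seconds and an hour, and include unfed controls. Measure all isotopologues and correct for natural abundance. Provided the other intermediates label well, multiply SBP and S7P by their respective active fractions, f ≈ 1 − m₀, where m₀ is the wholly unlabelled fraction at the plateau. This assumes that the active pool is completely replaced and the rest takes up no label. Don't simply halve SBP, since variation between cultivars is untested.

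Fit with total amounts, with corrected amounts and with the SBP measurement omitted. Shortlist targets that hold up throughout, then test flux control by altering enzyme activity and measuring assimilation.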